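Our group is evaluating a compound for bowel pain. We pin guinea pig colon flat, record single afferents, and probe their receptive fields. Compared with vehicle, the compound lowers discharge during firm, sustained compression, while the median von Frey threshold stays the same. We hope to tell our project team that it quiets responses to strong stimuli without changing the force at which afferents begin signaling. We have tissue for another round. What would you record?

A report written now could promise normal sensitivity for a compound that actually makes afferents harder to activate. Each filament is commonly around twice as strong as the previous one, so a sizable threshold increase can leave the median untouched. That same increase could account for lost discharge. Spend the next round measuring the force at which firing begins.

First, locate each ending's most responsive point and center a feedback-controlled probe there.

Second, pilot a smooth ramp from 0 to 100 mN lasting 10 seconds. These settings come from skin, so adapt the range to colon and lower the rate if units fire almost at once. Afterward, keep the tip, rate and tissue pinning consistent between groups.

Third, take the transducer's force at the first evoked spike as threshold. With a linear rise from zero, you can check it against ramp rate × (spike latency − conduction delay). Score units that never fire as above the ramp's maximum.

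Fourth, measure discharge with separate 10-second compressions, starting with a range of 2 to 150 mN and adjusting to what the tissue tolerates.

Fifth, calculate the compound-to-vehicle threshold ratio and confidence interval for each afferent class. Tell the team that threshold is preserved only where the interval excludes a change large enough to matter. A wide interval leaves the question open.

To check your interpretation, look for a drop in the proportion responding to the lightest compressions, which would support a raised threshold. Then subtract each unit's threshold from the applied force and redraw the discharge curves. Overlap points toward a threshold effect, and a remaining slope difference points toward reduced gain.

The evidence for better sensitivity with ramps is indirect and comes from skin. Test it by using filaments on the same units, keeping the datasets apart because contact area and loading rate differ. Rapidly adapting endings may respond poorly to slow loading, so interpret their ramp thresholds cautiously.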